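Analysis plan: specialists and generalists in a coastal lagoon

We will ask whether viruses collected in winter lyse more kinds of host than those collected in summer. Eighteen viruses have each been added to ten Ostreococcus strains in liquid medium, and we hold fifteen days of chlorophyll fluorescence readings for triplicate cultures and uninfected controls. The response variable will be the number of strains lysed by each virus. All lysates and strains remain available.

Before comparing seasons, we will test every pair in liquid and in 0.15% agarose side by side, sharing lysates, starter cultures, light and temperature. On less susceptible hosts, liquid may miss about half the lysis visible on plates, making generalists look like specialists. Occasionally only liquid reveals lysis, so both formats are needed. Disagreements will be repeated with diluted lysate, with discrete plaques indicating propagation. We will calculate host breadth and the seasonal contrast separately for each format, and describe any contrast that changes between them as assay-dependent.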